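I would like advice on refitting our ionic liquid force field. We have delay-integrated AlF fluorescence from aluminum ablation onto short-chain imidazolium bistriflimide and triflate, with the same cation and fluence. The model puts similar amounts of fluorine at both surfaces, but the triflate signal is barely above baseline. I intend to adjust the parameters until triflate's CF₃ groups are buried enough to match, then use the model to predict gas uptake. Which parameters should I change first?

Leave the parameters alone for now. Triflate normally gives around a tenth of bistriflimide's AlF or less, even with similar fluorine exposure. Competing reactions or secondary AlF loss are the probable reasons, though neither is established. Your fit would turn a chemical difference into a false surface structure and carry it into the uptake predictions. A small universal correction cannot help, because tetrafluoroborate errs the other way, roughly matching bistriflimide with much less exposure.

First, measure a response for each anion. Alternate the liquids at identical high fluence, and end the delay integral before wall-scattered AlF arrives. Plan for a triflate ratio r of 0.07–0.10, a range from one apparatus that you should confirm. If background dominates, average 1/r² times longer, or about 100–200 times.

Next, repeat at a second fluence if the signal permits. Compare the yield ratios with ratios of bulk fluorine number density and of fluorine's share of solvent-accessible area, counting only atoms first hit by a 0.18 nm radius probe dropped along the beam. A yield far below both points to chemistry.

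Finally, test the force field against an independent surface measurement, such as angle-resolved photoelectron spectroscopy.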